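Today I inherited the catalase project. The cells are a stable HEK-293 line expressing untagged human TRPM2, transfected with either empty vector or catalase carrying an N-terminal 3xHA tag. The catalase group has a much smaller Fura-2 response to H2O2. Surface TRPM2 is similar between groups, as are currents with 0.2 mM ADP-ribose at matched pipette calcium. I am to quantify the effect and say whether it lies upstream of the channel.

A weak peroxide response with normal surface expression makes me check which protein carries those HA repeats. Fused to the C-terminus of human TRPM2, they would almost silence that response and cut ADP-ribose currents heavily, and I would shorten the tag to one copy plus an immediate stop to regain most function. Here they are on catalase. The channel has its natural end, so I can analyze the experiment as it stands.

For each cell, I will subtract the baseline 340/380 ratio from the peak ratio after peroxide. I will average within each transfection and compare catalase with empty vector, treating independent transfections as the replicates. For the recordings, I will divide peak current by capacitance and report the group difference with a confidence interval.

If that confirms a smaller calcium rise with preserved direct activation, I will place the effect upstream of the channel. That fits catalase removing peroxide before it can drive ADP-ribose production. I see no reason to order new constructs.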